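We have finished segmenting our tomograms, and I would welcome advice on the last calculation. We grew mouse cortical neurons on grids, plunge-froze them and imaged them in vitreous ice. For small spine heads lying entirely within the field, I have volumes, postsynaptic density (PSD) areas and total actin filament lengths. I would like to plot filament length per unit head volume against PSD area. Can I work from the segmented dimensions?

Use your dimensions as measured: divide filament length by head volume and plot against PSD area, after the usual voxel-size and missing-wedge checks.

Rescaling becomes relevant in immersion-fixed, conventionally dehydrated slices, where heads can shrink although PSDs do not. Starting factors there are 1.22 for head diameter, 1.81 for head volume and 1 for PSDs. Results differ among groups, so verify them against frozen tissue if you ever adopt that preparation.

Your neurons stayed hydrated in vitreous ice. Enlarging their heads would understate actin density by nearly half.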